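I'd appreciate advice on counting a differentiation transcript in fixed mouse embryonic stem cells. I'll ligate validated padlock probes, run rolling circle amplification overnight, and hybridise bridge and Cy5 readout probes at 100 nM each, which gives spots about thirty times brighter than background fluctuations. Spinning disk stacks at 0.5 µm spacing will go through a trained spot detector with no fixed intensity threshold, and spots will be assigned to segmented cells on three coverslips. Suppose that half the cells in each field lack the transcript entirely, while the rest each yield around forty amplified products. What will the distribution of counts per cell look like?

Each amplified product should appear as one bright punctum, and 0.5 µm steps should sample it adequately for counting. Having no fixed intensity threshold might seem to invite false spots, but the detector would have to confuse noise with objects about thirty times stronger. A trained detector still discriminates by contrast and shape, and that separation is ample. Even an occasional false call would move an empty cell from zero to one or two, nowhere near forty.

Forty products, each roughly a micrometre across or less, are also sparse enough within a stem cell for most to be resolved. An occasional merged pair or misassignment at a cell border will only broaden the groups slightly.

Expect a clearly bimodal distribution on all three coverslips. About half the cells will form a narrow peak at or just above zero, and the rest a broader peak near forty, with a standard deviation of roughly six from counting statistics alone and more with biological variation. The overall mean will be about twenty, where very few cells actually lie.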